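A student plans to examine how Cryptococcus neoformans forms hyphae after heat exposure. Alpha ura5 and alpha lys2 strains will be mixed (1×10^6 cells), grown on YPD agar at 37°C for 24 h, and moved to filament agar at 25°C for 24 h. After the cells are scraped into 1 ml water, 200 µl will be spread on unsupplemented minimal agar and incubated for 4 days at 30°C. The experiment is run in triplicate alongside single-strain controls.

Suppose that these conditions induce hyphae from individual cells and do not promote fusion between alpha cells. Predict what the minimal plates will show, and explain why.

Let's work out what can grow on the final plate. The ura5 strain needs uracil and the lys2 strain needs lysine, and minimal agar supplies neither. Fusion would bring working copies of both genes into one cell. A hypha made by a single cell keeps its parent's defect, even if that cell doubles its genome.

This assay comes from crosses between opposite mating types, and it relies on the partners being able to fuse, the markers being recessive, and the product surviving selection. Could our marked strains simply be unable to fuse? These are ordinary biosynthetic markers, routinely used in Cryptococcus crosses, and neither disables the mating machinery. The cells also arrive on filament agar with reserves from YPD. We would need a severe additional defect, which we have no reason to expect, and it would give the same empty plates anyway. Crossing each strain with a complementary a partner would strengthen an argument made backwards from empty plates, but it doesn't alter our prediction. As for recovery, alpha-alpha diploids are viable and can grow at 30°C.

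Could we get colonies without fusion? We are plating a fifth of the harvest, probably millions of cells after growth on YPD, so an occasional revertant is possible, and the single-strain controls will show that background. Carried-over nutrients or cross-feeding might allow a faint haze, but after dilution in water they are unlikely to support proper colonies.

So we expect essentially no colonies from the mixture in any of the three replicates, just as with the single-strain controls, apart from perhaps a stray revertant or rare background fusion product. Hyphae can still develop on the filament agar, but each derives from one auxotrophic parent. Without fusion there is no complementation, so those cells cannot form colonies on minimal agar.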